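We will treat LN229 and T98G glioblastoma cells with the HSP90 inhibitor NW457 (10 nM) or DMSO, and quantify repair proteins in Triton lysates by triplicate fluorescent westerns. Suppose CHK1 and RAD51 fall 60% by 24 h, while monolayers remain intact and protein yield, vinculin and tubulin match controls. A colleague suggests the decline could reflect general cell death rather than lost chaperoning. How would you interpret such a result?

The colleague's explanation is worth sizing up, because HSP90 inhibitors can kill cells at sufficient dose and exposure. For death alone to remove 60% of these proteins, however, roughly that share of the material in the lysate would have to come from dead or dying cells that had lost them. Killing on that scale should produce rounding, detachment and gaps in the monolayer, along with a lower protein yield. Cells with ruptured membranes would also leak soluble proteins, including much of their tubulin and vinculin.

None of that appears here. The monolayers are intact, yield matches DMSO, and both reference proteins are unchanged. The yield is especially informative, because equal loading could hide cell loss on a blot but could not hide it in the total protein recovered. A small apoptotic fraction may be present, but even 10% of cells losing all their CHK1 and RAD51 would lower the signal by only about 10%. Cells might also die later, which would not explain what they contain at 24 h.

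The pattern fits the drug's mechanism well. CHK1 is an established HSP90 client, and RAD51 levels also depend on HSP90 activity, whereas vinculin and tubulin are stable and comparatively insensitive over a day.

I would interpret the result as selective depletion of CHK1 and RAD51 in living cells, as expected from lost HSP90 chaperoning. General cell death does not account for it.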